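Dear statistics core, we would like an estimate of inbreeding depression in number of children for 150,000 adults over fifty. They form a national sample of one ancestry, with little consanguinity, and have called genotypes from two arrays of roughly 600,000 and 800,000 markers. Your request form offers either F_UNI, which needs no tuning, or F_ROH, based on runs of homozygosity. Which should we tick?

Thank you for the details. The options differ in how much they record besides the exposure you care about. If two people get different scores but have the same real exposure, their outcomes won't differ systematically, and many such pairs make the exposure seem weak.

Your real exposure is probably homozygosity at rare recessive variants, most of which neither array types. Two people alike in that respect can still differ in F_UNI through luck at common SNPs. Long runs are identical by descent, so they cover the untyped variants as well. The F_UNI slope can therefore shrink to roughly var(F_ROH)/var(F_UNI) of the F_ROH slope. That ratio is smallest in outbred samples like yours, so you could considerably understate the effect on fertility.

Please tick F_ROH. We'll handle each array separately, excluding SNPs under 5% minor allele frequency and SNPs or people missing over 3% of calls, with no imputation or pruning. We'll total the autosomal runs of at least 1,500 kb, divide by 3,000,000 kb, and adjust the regression for age, sex and ten principal components. Other groups have had mixed results, so please also request a model containing both scores, and check that F_ROH retains most of the effect before you report it.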